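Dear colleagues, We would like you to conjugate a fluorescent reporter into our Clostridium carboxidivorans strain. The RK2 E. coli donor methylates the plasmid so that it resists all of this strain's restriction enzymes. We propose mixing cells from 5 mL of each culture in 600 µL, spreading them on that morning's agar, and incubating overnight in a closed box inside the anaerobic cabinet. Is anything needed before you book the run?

Thank you for the details. Restriction is the first concern with most clostridia, but your donor's methylation already deals with it. Our question concerns the amount of water left around cells that have to remain joined while DNA passes. In a persistent liquid layer they probably separate more easily than they do once the liquid has been drawn into the support.

In your proposal, new agar must absorb 600 µL while the box keeps the air humid. In C. ljungdahlii, both fresher plates and larger volumes reduce the number of transconjugants. The evidence is limited to that organism, so we can only suspect the same of yours. If it holds, a sparse result could persuade you to abandon a usable strain.

We suggest making the first booking a comparison. We would dry half the antibiotic-free plates for one to two days at 37 °C, inverted and unsealed, since a short airing is unlikely to do much. All plates would be anaerobic before use. Please also allow about 40 mL of each culture per mating, as a starting value, so that rare transfers can be counted.

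From one pooled mixture, we would spread equal numbers of cells in 100 µL and in 600 µL on both kinds of plate, in triplicate, and leave out the box. If your strain shares this sensitivity, transconjugants per recipient should be highest where the small volume dries completely on the dried agar, and we would use that condition for your later runs.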